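Rare mistakes among many ordinary cases can outnumber the real exceptions. My reading offers two examples.

In malaria parasites, attempts to disrupt a gene sometimes fail for technical reasons. If every failure is taken to mean that the gene is essential, a largely redundant family acquires several false essentials. Known dispensable genes reveal the background rate.

In wildlife surveys, stale droppings occasionally pass as fresh, and a neighbouring animal is heard as if inside the plot. Accepting everything inflates occupancy, so unambiguous records are needed. Both fields need cases whose truth is known.

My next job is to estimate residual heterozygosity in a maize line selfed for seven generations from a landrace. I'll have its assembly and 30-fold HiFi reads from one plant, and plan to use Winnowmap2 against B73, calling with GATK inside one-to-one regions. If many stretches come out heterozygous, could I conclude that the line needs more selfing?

Homozygous sites are my ordinary majority, like the dispensable genes. Reads from sequence absent in B73 are my neighbouring animals: they can map confidently inside my regions and mix with the correct reads, imitating a second allele. I would overestimate heterozygosity and waste seasons on selfing. Such reads can hurt accuracy more than polyploidy does.

So I couldn't conclude that yet. I'll start with minimap2 and compare, since Winnowmap2, its equal in humans, gives lower F1 in divergent plants on the little evidence available. For cases of known truth, I'll simulate reads from one assembled haplotype at 10-fold and 30-fold coverage, making every heterozygous call false. Then I'll rerun with only reads having over half their bases from one-to-one regions. If the same stretches appear before filtering and vanish afterwards, I'll attribute them to mismapping.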